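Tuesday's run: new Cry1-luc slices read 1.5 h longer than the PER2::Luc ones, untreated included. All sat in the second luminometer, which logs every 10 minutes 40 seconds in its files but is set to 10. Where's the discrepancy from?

My best bet is that the two sets were analysed with different time bases. An interval of 10 minutes 40 seconds is 6.7% longer than 10 minutes, which amounts to about 1.5 h per cycle. A timing error shared by every slice would scale them all together, so look for a difference in processing, such as the new Cry1-luc data being read from timestamps while the PER2::Luc data went through an old template that assumes 10 minutes.

The untreated periods should tell you which set is wrong. If the machine really samples every 10:40, assuming 10 makes a 24 h rhythm read 22.5 h, so PER2::Luc would be falsely short and Cry1-luc correct. If it really samples every 10 minutes and the timestamps are wrong, Cry1-luc would read about 25.6 h. The first is likelier, since counting and moving between dishes can overrun the set interval.

To settle it, divide the real duration of the run by the number of intervals, or time six intervals with a stopwatch and see whether they take 60 or 64 minutes. Then refit both sets using the true interval, with the same detrending and fitting window. Periods calculated on a mistaken 10 minutes can simply be multiplied by 1.067, so you shouldn't need to repeat Tuesday's run.

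If the gap survives identical analysis, compare the slices themselves for age, genetic background, medium batch and days in culture, and check whether the sets occupied different parts of the instrument. Reporter lines can differ in period, but I'd want to see 1.5 h again in untreated slices prepared together, with positions interleaved, before accepting that.

For future runs, shorten the counting time if it is overrunning, and analyse from verified timestamps. Check older results from this luminometer too, as they may need the same correction.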